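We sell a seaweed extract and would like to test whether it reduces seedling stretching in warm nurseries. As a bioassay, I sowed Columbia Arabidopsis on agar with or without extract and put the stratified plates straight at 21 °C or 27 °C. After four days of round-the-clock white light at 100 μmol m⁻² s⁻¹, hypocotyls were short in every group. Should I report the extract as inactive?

Calling it inactive could discard a working product, because your untreated seedlings had hardly any stretching to prevent. The photoreceptor CRY1 suppresses it under this combination of intensity, timing and day length, which must be planned as a set. Repeat at about 10 μmol m⁻² s⁻¹, or retain 100 with four cool days before four days at the test temperatures. Bright eight-hour days are another option. Lamps differ, so verify that warmth at least doubles untreated length. Don't substitute *cry1* to boost sensitivity, since dimming or pre-growth can put its percent response below wild type's.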